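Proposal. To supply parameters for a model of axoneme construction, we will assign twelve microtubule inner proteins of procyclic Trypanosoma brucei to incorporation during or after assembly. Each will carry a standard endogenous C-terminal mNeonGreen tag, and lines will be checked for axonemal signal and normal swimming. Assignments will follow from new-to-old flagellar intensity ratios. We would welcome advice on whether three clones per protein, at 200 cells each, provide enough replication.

Review. All the replicates for a protein share one modification, and that modification could affect the property being measured. If labelling shifts a protein's schedule, repetition only estimates the shifted schedule more precisely.

Every clone here loses the tagged allele's native 3′ untranslated region (UTR) and carries the tag on the same end. Altered regulation or disturbed interactions could admit a late protein early in all three, so your model would place too many components in the assembly phase. The quality checks would miss this. A mistimed protein can localise correctly, and most microtubule inner proteins can be deleted individually without slowing swimming.

C-terminal tagging is known to disrupt the old-flagellum enrichment of two related T. brucei proteins, although the evidence is qualitative and the cause unproven. Please spend the effort of the extra clones on a second construct for each protein: an N-terminal mNeonGreen fusion retaining the native 3′ UTR. Calculate ratios from background-subtracted intensity per unit length, and plot them against new flagellum length without pooling constructs. Assign a protein to the assembly phase when both stay near one. Where only the N-terminal fusion favours the old flagellum, treat it as possibly late, and reserve time for antibody staining or electron microscopy of its structure in wild-type cells. An even signal from a C-terminal fusion alone should not enter the model as native timing.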